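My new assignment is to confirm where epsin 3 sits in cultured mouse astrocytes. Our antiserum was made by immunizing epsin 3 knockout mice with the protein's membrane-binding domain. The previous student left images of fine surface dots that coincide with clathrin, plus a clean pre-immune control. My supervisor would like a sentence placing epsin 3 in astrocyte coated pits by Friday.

Ordinarily I would accept the clathrin overlap, but epsins 1 and 2 occupy coated pits too. Knockout mice can make antibodies against relatives they still express, so if epsin 3 is scarce here, those relatives could supply every dot. I will first blot these very astrocytes for all three epsins, beside purified standards and a tissue rich in epsin 3. Then I will check whether the dots vanish in identically stained knockout astrocytes. Until those checks pass, my sentence can say only that the serum labels coated pits.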